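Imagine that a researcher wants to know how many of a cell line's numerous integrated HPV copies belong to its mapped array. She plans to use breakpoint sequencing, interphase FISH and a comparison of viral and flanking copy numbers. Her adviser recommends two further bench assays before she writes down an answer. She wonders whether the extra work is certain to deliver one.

Question 1: What can go wrong under her original plan?

She can assign copies to an array that does not contain them. A virus-only tandem array can coexist with an alternating virus-host array even when there is one major breakpoint pair, one prominent focus and agreement between copy numbers. This occurs in related HPV16 subclones of W12, so she cannot assume its absence in her line. The error can be large, involving most copies when viral copy number is only slightly above flanking amplification.

Question 2: Will the recommended assays, fiber-FISH and Southern blotting, give her an answer?

Yes. The first identifies arrangements, and the second estimates their shares as an average over the culture. Neither tells her where additional copies lie or which cells carry them, and a small virus-only array can remain behind a blot dominated by junction bands. She needs both assays because fibers do not measure shares. They often snap within arrays, and about one positive fiber in three can be virus-only while the mapped array holds almost all copies.

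Question 3: What exactly should she do?

She first hybridizes stretched DNA with 500 ng of viral probe per 20 µL or, for two colors, 200 ng of 8 kb viral probe plus 620 ng of 25 kb flanking probe. After counterstaining, she classifies every virus-positive fiber, whether or not it shows flank. Spaced signals are alternating repeats, and long continuous signals are virus-only repeats.

She then digests one aliquot of the sequenced passage with a non-cutter to detect episomes, and another with a single-cutter predicted to give junction bands unlike genome length. She blots both beside a diluted viral standard and probes with the full viral genome. Any genome-length band represents head-to-tail repeats or episomes.

Finally, she measures junction-band signal J and total viral signal T in the single-cutter lane. With N copies per cell from calibrated qPCR or read depth, she assigns about N × J/T to the mapped array.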